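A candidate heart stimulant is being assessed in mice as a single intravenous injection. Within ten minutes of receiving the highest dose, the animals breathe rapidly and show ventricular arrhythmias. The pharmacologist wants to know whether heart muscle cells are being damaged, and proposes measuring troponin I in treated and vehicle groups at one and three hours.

Most people would bleed soon after dosing, and here that is correct. Blood concentration reflects release minus clearance, so sampling should closely follow leakage. When illness takes days to appear, leakage can start and finish unnoticed, which justifies bleeding at about 24 and 48 hours. Arrhythmias within ten minutes instead place the likely injury near dosing. It follows that one and three hours are suitable, with controls bled identically. Labs report differing durations of elevation, so check a negative result with a later bleed before extending it beyond those hours.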